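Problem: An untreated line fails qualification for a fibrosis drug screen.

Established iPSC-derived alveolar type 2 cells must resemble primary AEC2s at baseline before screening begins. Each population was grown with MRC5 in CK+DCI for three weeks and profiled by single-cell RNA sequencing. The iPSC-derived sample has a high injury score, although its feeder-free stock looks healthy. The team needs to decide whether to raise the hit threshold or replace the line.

Likely cause: The qualification culture may have created the signal. MRC5 sustains primary AEC2s, but within a week it reduces SFTPC in iPSC-derived cells and induces a KRT17-positive, KRT5-negative subset. Extended culture adds further KRT8 and KRT17. A threshold built on this baseline could conceal real responses.

Confirmation: Inspect the data for SFTPC-low cells expressing KRT17, KRT8 and CLDN4. Because the effect is documented only for a narrow set of conditions, grow your stock for seven days with and without fibroblasts and measure SFTPC and KRT17.

Remedy: Requalify before changing the line or threshold. Seed primary cocultures roughly 21 days ahead of capture. Seed the iPSC-derived cells alone, at 400 cells/µL of Matrigel, roughly seven days ahead. Use CK+DCI throughout and adjust the dates until confluence matches. Include uncultured donor AEC2s, and avoid SFTPC reporter gating, which removes the cells in question. Judge the line from the feeder-free sample, noting that support cells and time in culture now differ between groups. Investigate the line itself if the signal persists.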